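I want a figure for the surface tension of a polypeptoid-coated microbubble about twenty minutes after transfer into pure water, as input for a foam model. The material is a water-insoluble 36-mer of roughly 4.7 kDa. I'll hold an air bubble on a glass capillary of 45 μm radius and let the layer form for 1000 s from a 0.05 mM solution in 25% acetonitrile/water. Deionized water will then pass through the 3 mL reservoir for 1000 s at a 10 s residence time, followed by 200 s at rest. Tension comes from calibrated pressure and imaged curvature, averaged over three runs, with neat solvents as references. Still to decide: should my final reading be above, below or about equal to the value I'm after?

A chain reaching the bubble during the first 1000 s settles at an interface shared with acetonitrile. Within roughly the first minute of rinsing, its surroundings become essentially water. Acetonitrile leaves the surface and the tension shifts, but the chain, insoluble and attached through many segments, has little tendency to follow. It spends the remaining time rearranging among its neighbours, as it would on a bubble transferred into water.

Could leftover dissolved chains replenish the surface and hold the tension artificially low? The rinse supplies 300 mL, or 100 reservoir volumes. Even at a tenth of ideal exchange efficiency, 0.05 mM would fall to roughly 2 nM. Any deposits on the walls would dissolve very sparingly and deliver little during 200 s of rest. Conversely, flow could strip the layer and raise the tension, but that requires appreciable desorption into a nonsolvent, which is unlikely for this 36-mer.

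The final reading should be about equal to the desired value. Rinse and rest total 1200 s, so the layer is measured in water at the intended age of twenty minutes. The figure can go into the foam model uncorrected for bubbles coated this way and held at similar area.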